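A little melittin, a pore-forming peptide, lets nucleotides into non-replicating HIV particles. They then make DNA even without added IP6, which their protein shell ordinarily needs for stability. Remaining membrane possibly holds things together, since the need emerges at higher doses.

In mammalian cells, inhibiting the sorting factors BIG1/2 merely slows export from the Golgi, because tubules drawn along microtubules provide an escape. Disrupt the microtubules too, and export stops. In each case, background conditions determine whether a missing component is missed.

Exercise.

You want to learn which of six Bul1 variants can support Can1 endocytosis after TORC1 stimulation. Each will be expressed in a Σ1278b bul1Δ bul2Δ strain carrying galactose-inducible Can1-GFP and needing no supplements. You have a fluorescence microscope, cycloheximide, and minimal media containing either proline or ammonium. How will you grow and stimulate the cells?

Solution. An inactive variant is the counterpart of absent IP6 or inhibited BIG1/2, and internalisation is the final output. If cells can produce that output another way, all six variants will seem functional.

Reasoning alone cannot tell you which medium allows this. It might even favour proline, for its low starting TORC1 activity. You need to know that on proline, cycloheximide internalises Can1 without Bul1/2 or Art1, by an unexplained process. As with melittin, the remedy is to choose conditions that restore dependence.

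Use 10 mM ammonium sulfate as the sole nitrogen source, without arginine, lysine or histidine, which may bring in Art1. The response then requires Bul1/2. After an hour in 3% glucose, give 50 µg/mL cycloheximide for three hours. Compare each variant with normal Bul1 and with empty vector, which should leave Can1 at the surface. Any proline-grown cells should instead carry ypt6Δ and be stimulated with ammonium.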